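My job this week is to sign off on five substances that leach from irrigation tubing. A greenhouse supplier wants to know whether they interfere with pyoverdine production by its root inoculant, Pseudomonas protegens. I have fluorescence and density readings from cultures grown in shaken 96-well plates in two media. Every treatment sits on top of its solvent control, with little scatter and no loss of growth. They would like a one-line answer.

Writing "no interference" today could clear a substance that sharply lowers production in better-aerated cultures. All my readings come from wells, where oxygen shortage may already have suppressed the controls, whichever medium was used. The evidence for such masking is slim and comes from another species, so I need to check this one myself.

I will put 5 mL cultures in 50 mL Erlenmeyers at 180 rpm, using one of the original media. All five substances go in, since flat data give me no favorites, each at the top screened dose that left growth normal. Parallel plates will share the inoculum, medium, solvent, and temperature. Both formats get their own solvent controls and three biological replicates.

After sampling at equivalent growth phases, I will subtract substance-only blanks, divide fluorescence by density, and calculate treated/control ratios with confidence intervals. Weaker control production in wells would suggest that they are limiting.

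If the formats disagree, I will report both and run dose responses where the effect appears. Meanwhile, my one line is "No effect was detected in microplate cultures."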